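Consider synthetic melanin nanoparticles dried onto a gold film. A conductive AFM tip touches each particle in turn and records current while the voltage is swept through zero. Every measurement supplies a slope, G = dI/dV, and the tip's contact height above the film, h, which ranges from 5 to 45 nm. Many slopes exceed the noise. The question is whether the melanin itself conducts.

Parallel currents add, so approximately G(h) = G_particle(h) + G_leak(h). Assuming tunnelling alone would erase the second term beyond about 2 nm, yet leakage can persist to roughly 20 nm. Labs see differing ranges, some much shorter, so determine yours.

Under identical conditions, insulating particles have G_particle ≈ 0 and therefore trace out the leakage, while gold particles show that real conduction is detectable. Plot both against h. Define h* as the height above which the insulator reads noise and gold stays high. Only for h > h* can melanin's slope be assigned to melanin.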